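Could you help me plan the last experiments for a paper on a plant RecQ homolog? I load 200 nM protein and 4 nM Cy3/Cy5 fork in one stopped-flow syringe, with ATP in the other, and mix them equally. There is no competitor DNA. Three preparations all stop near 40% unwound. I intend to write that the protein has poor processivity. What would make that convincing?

First, move the protein into the ATP syringe. Incubate it there with magnesium for five minutes, then mix with the fork. Run your original arrangement the same day with equal preincubation time, temperature and final concentrations. Letting a helicase sit on DNA before it meets ATP can roughly halve its plateau, and fresh preparations would simply reproduce that shortfall. The evidence comes from one enzyme, so this pair of runs must decide it for yours.

Next, vary the incubation time and ATP level. Estimate the ATP spent before mixing as basal kcat × enzyme concentration × time, using your 200 nM syringe value.

Fit one exponential, or two if needed, and compare summed amplitudes and rates. Confirm that any gain vanishes with an ATPase-dead mutant, and test the monomer fraction too, since monomers can also benefit. If nothing changes, look into reannealing, inactivation and ATP depletion.

A processivity claim needs a separate experiment: preload the fork, then add ATP together with excess single-stranded DNA to prevent rebinding. Label every yield with its substrate, mixing order and turnover regime.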